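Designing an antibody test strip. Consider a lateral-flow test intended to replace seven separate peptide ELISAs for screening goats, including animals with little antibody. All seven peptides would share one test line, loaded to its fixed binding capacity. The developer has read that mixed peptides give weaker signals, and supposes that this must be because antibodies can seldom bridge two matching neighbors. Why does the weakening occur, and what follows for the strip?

In saturated ELISA wells, mixtures typically fall below a serum's best peptide, and some positives are lost. Reduced bridging may be responsible, although having less of each peptide is also a credible cause. Findings vary between laboratories, and a shared line might suffer likewise. Load it with the strongest peptides, then compare it with single-peptide strips using identical detection and about 15 positive sera, including weak and single-peptide reactors. Set each format's threshold from negatives at matched specificity. Keep the separate assays until the combined line retains the needed positives and passes again with other goats.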